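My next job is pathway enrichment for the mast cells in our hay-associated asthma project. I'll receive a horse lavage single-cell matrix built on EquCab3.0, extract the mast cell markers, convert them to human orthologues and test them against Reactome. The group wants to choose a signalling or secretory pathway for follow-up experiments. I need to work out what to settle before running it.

The enrichment software will believe whatever identifiers I give it, so my main concern is one gene's identity. With at least one annotation of this assembly, RET ranks near the top of horse lavage mast cell markers. It is likely a tryptase under the wrong name, and TPSAB1 and TPSB2 are said to be missing under theirs. A straight conversion could credit these cells with RET kinase signalling while dropping a major granule protease.

I'll work in this order.

1. I'll get the exact annotation used for counting. Knowing that it came from NCBI or Ensembl won't answer the question, because it isn't clear which providers or releases use the label.

2. I'll find the mast cells by MS4A2 and FCER1A, sort their markers by log2 fold change, and look for RET in the first 25.

3. I'll look up RET, TPSAB1 and TPSB2 in both the annotation and the matrix. If tryptase has its own name and counts, that is the entry I'll use.

4. I'll align the RET entry's protein with human NP_003285.2 and NP_077078.5. Everything downstream depends on this. Close similarity over about 275 residues, a conserved His-Asp-Ser triad and counts in my mast cells mean I treat it as tryptase. A kinase of about 1,100 residues means the label stands, and I search our reference with the two human proteins to find tryptase.

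5. If it is tryptase, I'll edit the conversion table for both the marker list and the background. The counts could come from TPSAB1, TPSB2, a relative or several together, so I'll use a single human tryptase identifier and record that it is a stand-in.

With that match confirmed, I'll write "tryptase (annotated as RET)" in the report so anyone can find the original row, and choose our follow-up pathway only from the corrected run.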